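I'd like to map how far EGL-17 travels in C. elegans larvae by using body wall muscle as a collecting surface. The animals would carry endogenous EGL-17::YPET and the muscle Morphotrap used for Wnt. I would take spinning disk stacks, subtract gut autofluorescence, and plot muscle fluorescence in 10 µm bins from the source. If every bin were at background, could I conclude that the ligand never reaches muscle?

You would be treating an empty collector as proof that nothing arrived. That requires the collector to retain this particular molecule, and neither a suitable tag nor a good record with other molecules establishes that it does. Without retention, passing material leaves the same blank as absent material.

In your map, the collector is Morphotrap, and the error would be to underestimate the ligand's range. Despite working for Wnt, it accumulates no visible EGL-17::YPET on muscle. Why is unknown, but the ligand can reach those cells, because a different binder catches it there.

That binder is its own receptor isoform, EGL-15(5A). Express one copy under Pmyo-3, with a separately translated membrane marker to outline the muscles. Look for ligand on muscles near the source, and confirm its absence in animals without the construct. Do this with your own allele, since capture is established for the mNeonGreen fusion and only expected for other tags.

Your collector will now also be a sink, altering the distribution that you're mapping. It displaces about half the sex myoblasts, so position alone won't tell you whether a given cell has lost ligand. Measure depletion in correctly placed myoblasts against stage-matched controls, and describe your map as showing where ligand can be captured.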